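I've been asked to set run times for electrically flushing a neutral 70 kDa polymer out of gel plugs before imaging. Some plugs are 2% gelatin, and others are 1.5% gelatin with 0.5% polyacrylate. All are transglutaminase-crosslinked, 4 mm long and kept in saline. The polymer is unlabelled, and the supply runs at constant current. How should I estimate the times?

Since I can't see the polymer, I'll be timing something else. Molecules of different sizes needn't take the same paths through a mesh, so a convenient marker may leave well before or after the material I care about. Gelatin probably sieves big chains, and a small dextran could declare those plugs clean too soon.

One correction factor may not serve both recipes. Dilute as they are, 70 kDa dextran can have about half the mobility of 3 kDa in gelatin, but about one and a half times it in the blend. Not every lab finds this, so I need my own curves.

I'll run 3, 10 and 70 kDa dextrans in three channels per recipe, with equal periods on and off. Measured resistance gives E = IR/L, and then μ = (v_on − v_off)/E. Each minimum flushing time will be plug length divided by μE, using that gel's 70 kDa mobility.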